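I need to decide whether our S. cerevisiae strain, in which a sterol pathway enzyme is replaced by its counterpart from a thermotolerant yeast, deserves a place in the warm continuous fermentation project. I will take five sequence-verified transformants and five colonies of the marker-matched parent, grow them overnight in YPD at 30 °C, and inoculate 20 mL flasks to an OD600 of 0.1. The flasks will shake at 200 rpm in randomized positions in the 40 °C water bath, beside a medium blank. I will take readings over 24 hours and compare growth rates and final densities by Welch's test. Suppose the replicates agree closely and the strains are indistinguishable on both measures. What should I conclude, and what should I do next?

Close agreement among five transformants and five parental colonies would make it unlikely that noise or an odd clone had hidden a large effect. Matched markers and randomized positions remove the obvious confounders. Sterols from the medium are also an unlikely mask, since aerated S. cerevisiae takes up very little. Provided both strains grew, I could reasonably say that they perform alike during one batch at 40 °C, within the confidence interval of the difference.

What I have not shown is that one batch lasts long enough for the parent to get into trouble. Going from an OD600 of 0.1 to somewhere between 3 and 10 takes only five to seven doublings, and my growth rate comes mostly from the first few. Those cells start with membranes, sterol stores and mitochondria made at 30 °C. By the time that inheritance is diluted and heat damage has accumulated, glucose may be running out, so both strains could stop at the same density for reasons unrelated to the enzyme.

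A continuous fermenter demands division at temperature for dozens of generations. The parent might manage the first day and then decline while the replacement strain keeps going, or the reverse. The swap may well be neutral, since one enzyme need not change the final sterol mixture, but rejecting it now risks discarding the very property the project needs.

I will record no detectable advantage in a single warm batch and hold the decision until I have passaged the same ten lines at 40 °C. I will dilute them into prewarmed YPD before they leave exponential growth, continue for about forty generations or until growth fails, and compare rates over the last transfers, with each line as one replicate. If the transformants sustain a rate that the parent cannot, and it exceeds our intended dilution rate, the strain earns a fermenter trial. If they still match, I will drop it.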